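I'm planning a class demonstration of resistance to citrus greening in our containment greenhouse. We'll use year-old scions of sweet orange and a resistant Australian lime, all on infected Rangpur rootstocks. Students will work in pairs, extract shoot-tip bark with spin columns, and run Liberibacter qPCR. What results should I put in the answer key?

Best answer: Your resistant tissue is attached to something full of the assay's target. Where neighbours exchange material, one can display a signal that it couldn't generate alone. Inactive genes in lipid vesicles get copied when active vesicles are nearby, probably because a needed nucleotide seeps between them.

Your rootstock is probably a similar donor, sending up bacteria whose DNA registers even after death. Students could conclude that resistance has failed.

Expect positive sweet orange and mostly negative lime tips, but allow for some positives, occasionally as strong as the orange. Such plants can still have negative leaves and budwood that transmits nothing, so the key should reject "susceptible" based on stem Ct alone. Have students test midribs separately. For a firm call, add budwood grafts onto healthy sweet orange, read at 12 and 24 months, and regrowth tested 30 days after cutting to 5 cm above the union.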